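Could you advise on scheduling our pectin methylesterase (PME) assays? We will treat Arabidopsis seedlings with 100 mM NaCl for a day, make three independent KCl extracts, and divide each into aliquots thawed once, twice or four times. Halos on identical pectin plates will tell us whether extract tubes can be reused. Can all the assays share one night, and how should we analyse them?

Enzyme from a salty setting is being read in a standard one, which can hide regulation that depends on the original surroundings. Salt probably stimulates existing PME, so extracts of treated and untreated seedlings look alike once their ionic differences are gone.

That problem requires the compared samples to have had different surroundings for extraction to erase. Yours are aliquots of the same extract in the same buffer. They differ only in thawing, and any lasting damage goes into the well with the protein.

Use your ordinary plates on one night. Time the cycles so that all final thaws coincide, load equal volumes containing 5 µg protein, and keep each extract's aliquots together on a plate. After overnight incubation at 37°C and staining, compare each halo area with its once-thawed partner, counting the three extracts as your replicates.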